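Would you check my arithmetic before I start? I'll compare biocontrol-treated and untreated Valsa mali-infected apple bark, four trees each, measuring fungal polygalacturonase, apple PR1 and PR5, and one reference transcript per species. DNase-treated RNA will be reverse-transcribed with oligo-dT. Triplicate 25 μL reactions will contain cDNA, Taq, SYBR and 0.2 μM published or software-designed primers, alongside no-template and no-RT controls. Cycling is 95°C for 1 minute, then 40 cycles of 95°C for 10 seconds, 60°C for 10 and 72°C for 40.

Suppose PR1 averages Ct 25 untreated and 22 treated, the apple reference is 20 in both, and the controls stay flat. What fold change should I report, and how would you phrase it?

I'd report about an eightfold increase. Untreated ΔCt is 25 − 20 = 5 and treated is 22 − 20 = 2, so ΔΔCt is −3 and the fold change is 2³ = 8. That assumes doubling each cycle; at 90% efficiency it would be about sevenfold.

Since SYBR sees any double-stranded DNA, could primer dimers be contributing? They usually appear late and show up in no-template wells, whereas your signals arrive at 22–25 and those wells stay flat through 40 cycles. Flat no-RT wells also argue against genomic DNA. An unintended cDNA product would have to rival PR1 at these early cycles, and nothing here suggests that. The usual end-of-run melt curve is enough to document a single product.

I'd calculate ΔCt for each tree and do the statistics on those four values per group, then write: "PR1 transcript abundance was approximately eightfold higher in biocontrol-treated than in untreated infected bark, normalised to the apple reference transcript (ΔΔCt = −3; four trees per group)," adding your confidence interval.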